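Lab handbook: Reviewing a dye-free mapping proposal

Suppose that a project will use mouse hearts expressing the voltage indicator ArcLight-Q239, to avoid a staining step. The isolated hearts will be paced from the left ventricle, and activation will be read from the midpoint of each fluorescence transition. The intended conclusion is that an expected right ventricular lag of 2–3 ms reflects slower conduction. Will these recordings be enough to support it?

They will not, because optical timing error alone can be that large. Amend the proposal as follows.

1. Add unipolar electrograms at the optical sites in both ventricles, and time their steepest downstrokes. This matters most, since ArcLight-Q239 can lag electrodes by up to 3 ms even with derivative timing.

2. Examine the optical upstrokes for a fast phase followed by a slow one. That shape delays the midpoint, and it is common in right ventricular contact-fiber recordings with di-8-ANEPPS during left ventricular pacing. A slow indicator can blur the phases together, so smooth ArcLight traces do not clear a site.

3. Time each trace at its Savitzky–Golay derivative peak as well as its midpoint, with depolarization upward, and report both. This shows how much the answer depends on the criterion. Do not count on the halving of error obtained with di-8-ANEPPS.

4. Subtract no standard offset, because these figures only indicate scale.

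5. Approve the conduction claim only if the electrical times also show the right ventricle lagging.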